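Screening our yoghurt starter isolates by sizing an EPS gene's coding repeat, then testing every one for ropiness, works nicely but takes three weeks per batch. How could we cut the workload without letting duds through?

Use the repeat size to reject isolates, and save the ropiness test for those you'd actually keep. First check your past batches to see which sizes predict ropiness and how many good isolates that cutoff would lose. Judge each exact length separately, since even an in-frame change adds or removes amino acids and might disable the enzyme. Then size new isolates by colony PCR in 96-well plates, dropping poor size classes and obvious siblings but keeping untested in-frame lengths.

Grow the rest overnight in 1 to 2 ml of milk at your production temperature, and pull a thread with a pipette tip beside known ropy and non-ropy controls. Give only the best few your full test.

Don't pass anything on PCR alone, since a good repeat can't reveal defects elsewhere in the EPS cluster. Repeats can also shift, so confirm finalists from the stock you'll use, and test about a tenth of the rejects initially.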